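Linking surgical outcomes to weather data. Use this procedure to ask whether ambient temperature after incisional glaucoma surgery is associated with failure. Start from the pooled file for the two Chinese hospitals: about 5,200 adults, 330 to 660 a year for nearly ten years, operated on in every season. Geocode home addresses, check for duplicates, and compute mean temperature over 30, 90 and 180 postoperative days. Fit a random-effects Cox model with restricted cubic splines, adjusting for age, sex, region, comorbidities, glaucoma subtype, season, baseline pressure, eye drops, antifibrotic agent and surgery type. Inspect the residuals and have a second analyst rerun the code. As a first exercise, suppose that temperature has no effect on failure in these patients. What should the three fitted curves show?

The exposure begins as an address and an operation date, becomes a series of outdoor temperatures, and ends as three averages. Indoor heating, travel and geocoding errors are lost along the way, but these mainly blur a real effect and would not ordinarily create one.

Averaging could create an association if it stopped at failure, since early failures would then have shorter windows and more extreme means. The stated windows are fixed, however. They may include days after failure, but failure cannot alter the weather, so this produces no signal under the null.

The averages then meet outcomes pooled over a decade of changing technique and aftercare. To confound the result, those changes must track temperature. Annual means drift by roughly a degree or less, against seasonal swings of perhaps 15 to 25 degrees and several degrees of variation remaining after adjustment for season and region. Every year contributes hundreds of operations across the seasons, so each surgical era supplies both warm and cold exposures. Surgery type and antifibrotic agent are also adjusted for. Any remaining distortion should be small, and adding operation year would confirm this.

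All three curves should therefore be approximately flat at a hazard ratio of 1, with confidence bands narrowing at the reference temperature and widening at the sparse extremes. Small bends are expected by chance and may recur across the curves because the windows overlap, but the overall spline tests should usually be non-significant. Nothing in this procedure should generate a systematic slope or U shape.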